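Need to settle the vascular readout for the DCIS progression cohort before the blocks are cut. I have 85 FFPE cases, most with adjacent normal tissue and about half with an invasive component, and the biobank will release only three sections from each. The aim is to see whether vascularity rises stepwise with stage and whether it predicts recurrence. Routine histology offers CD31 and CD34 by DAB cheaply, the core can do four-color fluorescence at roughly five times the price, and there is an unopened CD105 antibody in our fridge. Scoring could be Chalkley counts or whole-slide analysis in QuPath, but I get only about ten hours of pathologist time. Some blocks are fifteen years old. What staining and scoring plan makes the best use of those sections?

I would pay for fluorescence with CD31, CD36, vimentin and DAPI, scored in QuPath. Normal lobular capillaries can show CD36 without detectable CD31, while carcinoma vessels are mostly the reverse, so CD31 alone could manufacture a stepwise rise. CD34 also stains normal breast fibroblasts, which disappear with progression, so its background changes with stage. Leave the CD105 in the fridge, since it favors activated endothelium and would need validating in old blocks.

1. This pattern may not hold in every lab, so pilot on spare breast tissue of similar ages. Titrate CD31 on normal lobular capillaries, starting with 20 to 30 minutes of pH 9 retrieval and polymer detection with tyramide. Confirm CD36-only vessels with ERG or a laminin sheath, and check autofluorescence without primaries.
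2. Cut at 4 µm and stain within two weeks, mixing block ages and outcomes across runs.
3. Use the first section for fluorescence and the second for p63 plus smooth muscle myosin to confirm in situ boundaries. Keep the third cold and desiccated for repeats, or use it for H&E if the diagnostic slides are unavailable.
4. Annotate normal (intralobular and interlobular separately), DCIS and invasive regions yourself, blind to outcome. Spend one pathologist hour agreeing on rules, seven reviewing annotations and two checking vessel detection.
5. Prespecify the area fraction of vessels carrying CD31 or CD36 within 100 µm of the epithelium as the primary measure, using stromal area as the denominator, with vessels per mm² and CD36-positive share secondary. Train the classifier to reject CD36-positive adipocytes, macrophages and, helped by vimentin, CD31-positive plasma cells. Check it against manual counts in about 15 cases.
6. Compare stages within patients using a mixed model that includes block age. For recurrence, keep periductal vascularity continuous in a Cox model and analyze pure DCIS separately. With only about 40 such cases, that result will be exploratory.

If the pilot shows CD31 by DAB catching nearly all normal capillaries, use that and save the money. If CD36 stains poorly, try CD31, CD34, ERG and DAPI. Chalkley counting is a reasonable fallback if segmentation fails, though hotspots suit thin periductal cuffs poorly.

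Before cutting, have the biobank compare each block face with its latest H&E, since small DCIS foci may already have been cut through.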